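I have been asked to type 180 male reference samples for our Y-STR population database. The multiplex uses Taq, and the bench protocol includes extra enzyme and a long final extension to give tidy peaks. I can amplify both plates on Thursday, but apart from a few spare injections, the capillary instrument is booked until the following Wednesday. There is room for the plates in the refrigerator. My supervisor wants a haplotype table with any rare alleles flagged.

A table made straight from Wednesday's traces could contain rare alleles that none of these men carry. The normal A-tailed product runs at N, but Taq remains active at 4°C and can add a second untemplated base, turning N into N+1. At a susceptible locus, I should expect N+1 to reach a fifth to a third of the height of N by Wednesday. A few days on the bench could replace N entirely, leaving a convincing false microvariant.

What matters most is stopping the enzyme as soon as cycling ends. Here is my order of work.

1. I will take aliquots of a few samples and use the spare injections immediately, to get reference sizes.
2. At the same time, I will freeze the plates at −20°C. Three volumes of formamide or EDTA at about 3 mM would also serve for this wait. EDTA has to sequester the magnesium, so 1 mM is too little.
3. I will check whether we need all that enzyme and final extension. Both promote N+1, so I want just enough to remove the untailed N−1 peak.
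4. I will look up the 5′ ends of the unlabeled primers. The terminal base favors excess addition in the order G ≥ A > C > T, and tails that encourage adenylation can induce it. That alone won't predict which loci suffer.
5. I will leave a few untreated aliquots refrigerated and compare them with their frozen partners, calculating H(N+1)/[H(N) + H(N+1)] from the peak heights at each locus. A rise only in untreated product points to continuing enzyme activity.

That test matters because the evidence is narrow, the mechanism is inferred, and some primer and master mix combinations show no shift. Heating in formamide on Wednesday cannot remove an added base, so for anything that has moved, I will use the fresh trace or reamplify.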